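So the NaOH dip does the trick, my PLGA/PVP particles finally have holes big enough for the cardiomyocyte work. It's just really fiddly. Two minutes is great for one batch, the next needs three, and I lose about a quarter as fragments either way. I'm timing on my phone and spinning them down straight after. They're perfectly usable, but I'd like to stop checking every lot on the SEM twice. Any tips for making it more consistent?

Quench before you spin, because the particles keep etching in the centrifuge, and pelleting them while weakened probably causes much of the breakage.

• Etch in a cell strainer, lift it into plenty of cold PBS when time is up, then rinse with water. Skip the spin.

• Fix the temperature, particle mass and bath volume, and use fresh NaOH.

• Start with one sieve fraction, leached and dried identically. Prewet briefly in 30% ethanol and rinse so that etching starts evenly.

• Try half the NaOH concentration for roughly twice as long, so seconds matter less.

• Hold the emulsion's oil-to-water ratio constant. In single dichloromethane emulsions, pores peak around 2–2.5% v/v, so small drifts can change the etching needed. Your optimum may differ, so compare 1.5–3% if lots still vary.

Run one time course at 3, 4, 5 and 6 minutes in the weaker bath to choose your time. Once three lots agree, drop to one final SEM check.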